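Mutating a protease's catalytic aspartate is meant to reveal whether an effect requires cutting. In some membrane proteases, however, that residue also helps hold and protect an uncut partner. The mutant loses both abilities, and cutting gets credit for the protection. A mutation elsewhere, stopping cleavage but sparing binding, separates them. Disabling any part with two jobs leaves the same ambiguity.

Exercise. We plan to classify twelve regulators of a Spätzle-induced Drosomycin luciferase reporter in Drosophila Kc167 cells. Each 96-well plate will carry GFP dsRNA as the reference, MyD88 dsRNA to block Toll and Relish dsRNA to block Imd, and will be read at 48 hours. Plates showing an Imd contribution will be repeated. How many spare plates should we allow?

Solution. The repeat rule assumes that one intervention disables one pathway, but losing a shared component would disable both. Relish corresponds to the aspartate, Imd signalling to cutting, and the Toll response to the overlooked protection. Sound plates could fail every time, with Imd taking the blame.

In S2 cells, this reporter can require Relish as well as Dorsal, even though upstream Imd components are dispensable. Laboratories disagree, and for Kc167 it is only a suspicion, so calibrate before budgeting. Because RNAi depletes the whole protein, the cleaner intervention here is a different target.

Compare MyD88, Dorsal, Dif, Relish, Imd and Kenny knockdowns with induced and uninduced GFP controls. Verify that the Imd and Kenny dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli. If they spare the Spätzle response, replace Relish with either one. Then estimate spares from how often MyD88 knockdown fails to block induction or the new control fails to preserve it.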